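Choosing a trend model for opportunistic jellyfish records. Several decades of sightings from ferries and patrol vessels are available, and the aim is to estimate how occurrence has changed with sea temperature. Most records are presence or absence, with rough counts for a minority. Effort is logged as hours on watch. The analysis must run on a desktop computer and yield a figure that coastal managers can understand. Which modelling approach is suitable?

A binomial generalised additive model (GAM) is the best fit, and runs easily on a desktop in R's mgcv.

1. Reduce all records to presence or absence per watch, keeping watches with no sightings.
2. Use a complementary log-log link with log hours as an offset, so longer watches are allowed more sightings.
3. Include smooths for temperature anomaly, season, location and year, plus a vessel random effect and sea state if logged. Refit without year, since it can absorb the warming signal.
4. Plot the chance of a sighting per hour against temperature anomaly, with a 95% interval.

If bloom size matters, analyse the rough counts separately as ordered categories. An occupancy model is preferable only if the same stretches were revisited within days, allowing detection to be estimated.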